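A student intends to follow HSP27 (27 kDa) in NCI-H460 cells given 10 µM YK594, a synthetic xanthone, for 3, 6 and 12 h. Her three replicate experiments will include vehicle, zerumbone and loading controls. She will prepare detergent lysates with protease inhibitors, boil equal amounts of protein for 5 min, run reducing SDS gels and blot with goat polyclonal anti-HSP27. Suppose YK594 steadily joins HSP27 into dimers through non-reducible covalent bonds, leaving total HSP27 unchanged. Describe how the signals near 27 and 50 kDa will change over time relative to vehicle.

With YK594, the 27 kDa signal should progressively weaken while a band near 50 kDa, the roughly 54 kDa dimer, strengthens. Boiling in SDS with a reducing agent separates non-covalent oligomers and breaks disulfides, but it leaves these cross-links intact.

A polyclonal antibody could also recognise an unrelated protein near 50 kDa. However, that band would appear in the equally loaded vehicle lanes too, adding a constant background. To mimic the expected pattern, the unrelated protein would have to increase specifically with treatment just as HSP27 monomer disappeared. Nothing suggests such a coincidence, and zerumbone, which cross-links HSP27, provides a reference for the dimer's position.

The expected pattern therefore holds. Vehicle lanes should show a strong, steady monomer band with little or no dimer. With YK594, the dimer-to-monomer ratio should rise from 3 to 6 to 12 h while the loading control stays constant. The two signals together should remain roughly constant, allowing for differences in transfer and antibody binding.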